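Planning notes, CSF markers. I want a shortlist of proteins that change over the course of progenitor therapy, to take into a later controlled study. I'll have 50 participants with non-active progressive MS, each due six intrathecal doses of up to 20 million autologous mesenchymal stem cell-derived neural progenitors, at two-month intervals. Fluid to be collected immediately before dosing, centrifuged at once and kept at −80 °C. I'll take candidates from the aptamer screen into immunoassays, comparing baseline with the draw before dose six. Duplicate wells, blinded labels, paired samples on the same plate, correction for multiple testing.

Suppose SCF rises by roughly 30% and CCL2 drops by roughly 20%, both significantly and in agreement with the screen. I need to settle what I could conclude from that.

Let's follow SCF and CCL2 from their source to the plate. They enter the fluid from neural tissue, meninges, immune cells, blood and possibly the injected cells, and leave by uptake and bulk flow. CSF turns over several times a day, so we are measuring current production and clearance. Protein carried in with dose five is long gone.

Could the needle and injection be the source? They can irritate the meninges, but that usually settles in days to a couple of weeks, and we sample two months later, before the next injection. To explain these shifts, irritation would have to persist across that gap, and we would expect it to raise CCL2. It is an unlikely explanation, although only a sham arm can fully separate the cells from the procedure.

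Next the fluid goes into a tube. Prompt spinning removes cells that could release or consume either protein, and losses to plastic should be similar at both visits if tubes and volumes match. The baseline sample does spend about ten months longer in the freezer. To create the SCF rise, it would have to lose roughly 23% in that extra time, which is unlikely at −80 °C without thawing, and decay would make CCL2 appear to rise. Finally, each pair shares a plate, and both aptamers and antibodies see the change, so plate effects or a reagent quirk are poor explanations.

We can therefore conclude that, in participants sampled at both visits, CSF SCF rose about 30% and CCL2 fell about 20% over ten months of treatment, and both belong on the shortlist. Agreement between platforms on the same samples confirms the measurement, though selection by the screen may flatter the effect sizes. Whether the cells caused the changes, and whether they track clinical benefit, are questions for the controlled study.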